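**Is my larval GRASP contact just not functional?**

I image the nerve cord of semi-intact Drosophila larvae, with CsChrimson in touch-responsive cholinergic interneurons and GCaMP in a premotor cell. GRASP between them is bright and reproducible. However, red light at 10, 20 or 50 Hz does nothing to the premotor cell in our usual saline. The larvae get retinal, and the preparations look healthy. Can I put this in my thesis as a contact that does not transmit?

**Best answer**

A calcium trace reflects what remains of excitation after the surrounding circuit has inhibited the cell. If inhibition is strong enough, a working synapse gives a flat line at every frequency you try. You therefore need to record with inhibition blocked before drawing that conclusion.

1. Place your imaging region on the dendrites where the GRASP signal lies. Treat axons separately, since they may show no clear change even when dendrites respond.
2. Take a drug-free recording in carbogenated saline, using four 5 s trains of 10 ms red pulses at 40 Hz, 20 s apart.
3. Now make the change that matters most. Apply 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes, and repeat the trains with both present. Together they block GABA-A, GABA-B and glutamate-gated chloride receptors. Try 300 µM picrotoxin in the mixture too, as the response may grow. Save tetrodotoxin and excitatory antagonists until there is a signal.
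4. Give the same drugs to larvae lacking retinal or the driver, and to larvae lacking the contact if you have any. Even unconnected cells become active under disinhibition, so count only events locked to the light.
5. Compute ΔF/F = (F − F0)/F0, with F0 averaged from 10 s to 0.2 s before onset. Integrate from onset to 1 s after offset, relative to the final prestimulus second.
6. Average within animals, aim for 10-20 per group, and keep sexes separate. Use Mann-Whitney tests with Holm correction. If you can, verify stimulation in a known target.

These doses come from a single adult connection, so check in a few control larvae that the baseline stays readable. The approach is unsuitable if your synapse itself uses the blocked receptors.

A response found only in drugged experimental larvae supports a pathway that was suppressed in your preparation. It does not prove a direct synapse or locate the inhibition. Show both conditions in the thesis, and describe continued silence as unresolved.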